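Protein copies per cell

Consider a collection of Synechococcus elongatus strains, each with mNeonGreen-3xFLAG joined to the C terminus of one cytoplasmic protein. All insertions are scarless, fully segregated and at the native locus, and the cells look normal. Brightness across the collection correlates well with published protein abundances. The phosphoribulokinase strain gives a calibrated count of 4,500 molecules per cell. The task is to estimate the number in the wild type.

The usual approach equates the two numbers, overlooking that this tag tends to lower abundance in this species by about half, even for central enzymes. A good correlation cannot expose a loss that proteins share proportionally. Use wild-type copies = tagged copies/r, where r is the tagged-to-wild-type abundance ratio. Taking r as 0.5 gives about 9,000 molecules. This default is provisional and has not been established across the proteome. Where accuracy matters, determine r by comparing native peptides from both strains, grown under matched conditions, by whole-cell mass spectrometry.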